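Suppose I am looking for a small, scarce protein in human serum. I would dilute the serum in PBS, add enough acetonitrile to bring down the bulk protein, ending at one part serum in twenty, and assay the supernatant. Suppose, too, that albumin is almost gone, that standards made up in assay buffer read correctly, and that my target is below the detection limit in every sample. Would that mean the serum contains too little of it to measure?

Writing "undetectable in serum" would confuse the supernatant with the sample. The target could be in the pellet. Low albumin tells me only that albumin precipitated, and my standards would never have been through the precipitation.

PBS gives me a specific reason to look there. At this dilution, with PBS or 50 mM phosphate at pH 7.5, small, scarce markers leave solution at lower acetonitrile percentages than they do with water. Water offers a window at 60–65% in which most abundant protein is gone and the markers, taken together, mostly remain. Those buffers close it. Salt might be responsible, but so might phosphate or pH. Retreating to 50% solvent would leave more abundant protein, since that comes down mainly between 50% and 60%.

To interpret the blank result, I need to do the following.

1. I spike serum with a known amount of intact target before any treatment.
2. I mix 10 µL portions with 70 µL of water, PBS or 140 mM NaCl.
3. I add 120 µL acetonitrile to each, making 60%, and incubate for 1 hour at 20 °C.
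4. I centrifuge for 10 minutes at 12,000 × g and save both fractions.
5. I dry supernatants and pellets, redissolve them in the same buffer, and measure target and albumin in each.

If water keeps the spike in solution and PBS sends it to the pellet, the negative result says little about the serum. Loss with NaCl as well would point to salt, whereas loss with PBS alone would point to its pH or ingredients. Loss in all three would send me to a screen of 45–70% acetonitrile in water.

I will judge the serum level only from a preparation that recovers the spike, and I will use water unless PBS equals it on both recovery and albumin removal.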